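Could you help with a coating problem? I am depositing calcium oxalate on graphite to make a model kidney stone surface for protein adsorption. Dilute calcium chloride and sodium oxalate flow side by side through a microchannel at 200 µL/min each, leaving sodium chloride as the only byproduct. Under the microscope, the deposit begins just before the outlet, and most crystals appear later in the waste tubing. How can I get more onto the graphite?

Most people would slow the pumps, and that is right here. Slowing can backfire when a byproduct accumulates and destroys the reactive intermediate, as iodine apparently does to aryl radicals in diazonium/iodide grafting. Your reaction leaves only sodium chloride, which destroys nothing needed for growth. The mixture simply seems to leave before it crystallizes.

Halve both flows to double the residence time, keeping concentrations and duration unchanged. Inspect the same positions, and halve again if deposition still starts too far downstream. Then run until you have enough material, watching for clogging.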